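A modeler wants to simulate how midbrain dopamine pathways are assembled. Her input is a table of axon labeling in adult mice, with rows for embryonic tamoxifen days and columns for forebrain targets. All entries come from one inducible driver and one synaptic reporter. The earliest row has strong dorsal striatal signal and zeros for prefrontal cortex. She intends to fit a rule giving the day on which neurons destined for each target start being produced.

The fitted start dates depend on the zeros, so consider how a zero arises. Approximately,

signal(target, day) = Σ tagged(type, day) × arbor(type, target) × visibility(type, reporter),

where the sum runs over cell types. A type with very low visibility drops out however many of its neurons were tagged. The model would then assign its pathway a late start, or none, and resampling animals would make that error look dependable.

Visibility can be assessed where tagging is known to be plentiful. Use a broad, directly Cre-dependent nuclear reporter, with retrograde labeling to identify the cells, to find a day that captures many prefrontal-projecting neurons. Test whether the synaptic reporter reveals their axons after induction on that day.

Next, alter only visibility by repeating the earliest induction with a tracer at a different locus. Accept newly revealed fibers if they lead back to labeled midbrain neurons.

Fit a zero only where a reporter capable of showing that pathway finds nothing. Enter unvalidated blanks as missing data. Avoid rescaling them, since these checks supply no general correction factor.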